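Two molecules of ethyl bromide are released whenever bromotrimethylsilane fully cleaves a diethyl phosphonate. If an amine is being uncovered in the same flask, they can ethylate it, and evaporating them afterwards cannot recover the lost product.

PCR has its own side reaction. Unspliced copies of the plant bZIP60 sequence give a small peak at the spliced size, probably owing to hairpins, and the false peak recurs faithfully in replicates. In both cases, processing generates a new form, which repetition will only generate again.

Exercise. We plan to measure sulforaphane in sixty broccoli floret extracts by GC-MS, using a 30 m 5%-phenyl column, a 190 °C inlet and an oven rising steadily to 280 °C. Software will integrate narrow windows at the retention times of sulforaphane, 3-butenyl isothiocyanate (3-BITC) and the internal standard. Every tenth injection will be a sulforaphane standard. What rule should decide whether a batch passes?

Solution. The heated column, like the flask or the PCR tube, can host an unplanned reaction, here converting sulforaphane to 3-BITC. Consistent losses would pass a precision rule. They would also pass a limit on the 3-BITC window, because product made during the separation arrives as a broad hump just before sulforaphane. Batches could be approved with much of their analyte missing.

Change the program before setting limits. Hold the oven at 150 °C for 14 minutes, or as long as complete elution takes, and then continue to 280 °C. An inlet at 225 °C split 20:1 and a transfer line at 250–290 °C need no further cooling.

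For each standard, require first that the entire m/z 113 trace shows no hump. Only then calculate degradation as 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], where A is peak area, and require a value below 1%.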